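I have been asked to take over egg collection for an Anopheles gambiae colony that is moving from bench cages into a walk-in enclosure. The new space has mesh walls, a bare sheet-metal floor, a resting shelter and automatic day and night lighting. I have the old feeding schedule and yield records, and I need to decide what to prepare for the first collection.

Most people would start by putting down a wet dish and shutting out all light, since these mosquitoes lay at night. But that floor worries me. Shiny metal probably looks like water to them, and females in big dark cages often lay on it. I could find a sparse paper and wrongly blame feeding or mating.

So the main thing I need is a dim, cool lamp trained on the dish for the entire night, powered independently of the room timer. A dark card underneath would offer little contrast without light.

Two or three days after the feed, I will put filter paper over a wet sponge in a 16 cm dish and leave it by the shelter before dusk. I will turn the lamp down until it just picks out the paper, keeping the beam off the metal as far as possible.

Support for this is practical and the explanation is untested. When I fetch the dish and switch off each morning, I will therefore search the floor too. Matte covering is my fallback.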